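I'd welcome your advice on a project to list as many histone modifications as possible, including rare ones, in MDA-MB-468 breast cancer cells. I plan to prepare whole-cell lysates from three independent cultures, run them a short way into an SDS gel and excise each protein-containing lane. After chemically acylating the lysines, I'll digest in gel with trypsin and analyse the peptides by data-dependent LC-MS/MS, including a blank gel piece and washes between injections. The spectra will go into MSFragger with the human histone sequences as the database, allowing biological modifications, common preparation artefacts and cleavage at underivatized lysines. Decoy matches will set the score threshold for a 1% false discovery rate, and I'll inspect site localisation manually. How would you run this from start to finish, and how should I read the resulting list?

Histones begin as a small fraction of cellular protein, and a short gel run keeps them with everything else. After digestion, most peptides are therefore non-histone. Data-dependent acquisition spends most of its time on these, leaving many rare histone forms unsampled.

Those foreign spectra then enter a search that lacks their correct sequences. Some will hit decoys and raise the threshold, costing sensitivity. More seriously, numerous optional modifications let others fit histone sequences with invented marks. Decoys estimate chance matches overall, but abundant, correct identifications dominate that total. For illustration, 5,000 accepted spectra allow about 50 errors, which could be half of 100 rare-mark matches. Blanks cannot reveal this because the interfering proteins belong to the sample, and localisation checks presuppose the right peptide.

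Acylation can also change a mark's apparent identity. Ordinary propionylation hides native propionyl groups and makes monomethyl-lysine identical in mass to butyryl-lysine. An isotope-labelled reagent resolves both.

The workflow should therefore begin with nuclei isolated in deacetylase, phosphatase and protease inhibitors, followed by acid extraction and excision of the histone region. Use deuterated acylation, reverse hydroxyl side reactions, and avoid methanol fixation and formaldehyde stains, which create modification mimics. Digest, derivatise peptide N-termini to retain short hydrophilic peptides, and acquire high-resolution spectra with the planned blanks. Search the full human proteome plus contaminants, allowing for derivatisation, before expanding the modification search with those competitors retained. Estimate error separately for rare modified forms, and confirm important novel sites with synthetic peptides.

As planned, the list would recover common marks, but its rare entries would probably be false far more often than 1%. They should be read as candidates until they survive the broader search and validation, and an unlisted mark should not be considered absent.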